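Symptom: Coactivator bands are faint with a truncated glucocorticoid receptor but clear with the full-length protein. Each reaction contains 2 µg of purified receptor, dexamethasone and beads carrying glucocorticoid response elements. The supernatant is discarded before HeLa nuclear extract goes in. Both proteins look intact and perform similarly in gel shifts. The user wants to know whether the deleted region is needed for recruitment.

Possible cause: There may be too much truncated receptor. Extra factor can lower coactivator yield even when the DNA has spare capacity, and similar gel shifts do not guarantee similar optimal inputs. Discarding the supernatant is no safeguard. Receptor released later might hold coactivators in solution, although that explanation is untested and the decline may not be general.

Remedy: Try less protein as well as more.

1. Repeat the whole pulldown for both receptors at doubling inputs from 0.06 to 4 µg, plus zero, changing nothing else.
2. Probe for a known partner of both, a second coactivator, a shared receptor epitope, and a protein that binds the beads independently.
3. Give each receptor the smallest input that brings the known partner near its maximum above background, even if the amounts differ several-fold. Check the second coactivator, and widen the series if an endpoint wins.
4. Compare three independent pulldowns on one gel, reporting absolute recovery and (coregulator signal − zero-receptor signal) / receptor left after washing.

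Blame the deletion only if the deficit holds at adjacent inputs and is supported in cells.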